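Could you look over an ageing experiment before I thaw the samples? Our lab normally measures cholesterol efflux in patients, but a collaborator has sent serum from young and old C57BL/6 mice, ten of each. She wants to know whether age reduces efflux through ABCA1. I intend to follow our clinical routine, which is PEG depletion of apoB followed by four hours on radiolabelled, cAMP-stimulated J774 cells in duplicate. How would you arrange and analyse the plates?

The biggest adjustment is to your expectations. ABCA1 contributes substantially with your patients' sera, but with mice you should budget for roughly one percentage point out of a 10-12% total. Age could abolish that component and leave the totals looking much alike.

Begin with a few sera from each age. The usual planning range of 0-2 points comes from a single laboratory and may not fit old animals, so let this pilot overrule it.

Give every serum at least three wells pretreated with 0.3 mM cpt-cAMP for 16-18 hours and three unstimulated wells. Include lipid-free apoA-I, which should respond severalfold to stimulation. Express medium counts as a percentage of medium plus cell counts, correct each condition with its own no-serum wells, and subtract unstimulated from stimulated efflux.

That gap estimates ABCA1. Its standard error is sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. Use the pilot scatter to judge whether your wells and ten mice per age can resolve a fraction of a point.

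Finally, compare ages using each animal's gap, negatives included, and send your collaborator both totals as well.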